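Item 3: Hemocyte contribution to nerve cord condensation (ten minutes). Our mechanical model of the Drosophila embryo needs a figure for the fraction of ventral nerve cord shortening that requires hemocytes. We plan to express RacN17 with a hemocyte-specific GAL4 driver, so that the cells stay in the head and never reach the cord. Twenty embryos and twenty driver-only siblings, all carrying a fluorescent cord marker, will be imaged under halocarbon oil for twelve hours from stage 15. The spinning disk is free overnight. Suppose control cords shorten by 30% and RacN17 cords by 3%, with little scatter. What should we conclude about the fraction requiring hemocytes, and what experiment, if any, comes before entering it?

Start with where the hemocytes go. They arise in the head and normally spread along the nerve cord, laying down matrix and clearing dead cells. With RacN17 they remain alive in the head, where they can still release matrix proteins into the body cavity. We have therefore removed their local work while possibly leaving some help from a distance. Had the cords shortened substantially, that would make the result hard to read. None of this establishes that a nearly unshortened cord is easier to read. Losing 27 of 30 points gives 90%, but that measures a requirement only if the stranded cells do no harm. What happens to a head holding the whole population's output of matrix? Excess collagen around the brain might restrain or deform the attached cord. The siblings have no such build-up, so our comparison changes two things at once: the cord loses hemocytes and the head gains them.

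Principle takes us only as far as that suspicion. The direction has to be learned by trying both treatments, and cords generally fare worse with trapped hemocytes than with none, sometimes becoming badly distorted. Misplaced collagen seems partly responsible, although the evidence is limited and the size of the gap uncertain.

Do not enter 90%, which probably overstates the requirement. First image embryos carrying a serpent allele that prevents hemocyte formation, and take the fraction of shortening lost relative to their siblings. Verify that the cells are absent throughout the embryo, and analyse any visibly damaged cords separately.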